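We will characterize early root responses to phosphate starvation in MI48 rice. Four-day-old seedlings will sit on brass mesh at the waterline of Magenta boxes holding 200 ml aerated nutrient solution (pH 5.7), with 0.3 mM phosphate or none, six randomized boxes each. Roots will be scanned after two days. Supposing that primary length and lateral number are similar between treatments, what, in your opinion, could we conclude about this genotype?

Randomization and replication are sound, but the brass mesh is a serious problem. In aerated solution at pH 5.7 it will release copper and zinc right beside the roots. Low micromolar copper inhibits rice root growth, and reaching that in 200 ml takes only tens of micrograms. Both treatments could therefore be stunted, leaving little growth for phosphate to influence. Four-day-old seedlings also still draw on seed phosphorus, so two days without it may barely starve them.

Repeat on nylon mesh, sample over one to two weeks, and confirm that tissue phosphate falls. As designed, similar roots would not tell you whether MI48 responds to phosphate starvation.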